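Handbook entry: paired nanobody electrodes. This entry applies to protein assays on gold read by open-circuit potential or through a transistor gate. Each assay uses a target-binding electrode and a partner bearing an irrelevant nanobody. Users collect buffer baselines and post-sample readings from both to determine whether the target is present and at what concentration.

1. Couple with 0.1% BSA present, then rinse with coupling buffer and 1× PBS to clear loose material.
2. **Store both electrode types overnight at 4 °C in 10 nM lysozyme in 1× PBS.** With BSA alone, proteins that rinse off can still shift the control, and subtraction disguises this as a target response or hides one. Steady blanks offer no assurance.
3. Rinse with PBS and equilibrate in blank sample buffer for 15 minutes at room temperature to mimic sample handling.
4. Rinse and read in 0.001× PBS. Repeat after each 15-minute sample exposure at physiological salt, so readings are comparable.
5. Test treated and untreated controls with all analyte levels and blank matrix, because this recipe is not broadly validated. Treatment is optional if untreated controls stay flat.
6. Plot electrodes individually, confirming that sensors still recognize target and disregard other proteins.
7. Call positives three standard deviations beyond the protein-exposed control mean, toward binding, since buffer underestimates background.
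8. Screen alternative blockers for lysozyme or egg assays, or if acidic analytes associate with the positively charged lysozyme.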